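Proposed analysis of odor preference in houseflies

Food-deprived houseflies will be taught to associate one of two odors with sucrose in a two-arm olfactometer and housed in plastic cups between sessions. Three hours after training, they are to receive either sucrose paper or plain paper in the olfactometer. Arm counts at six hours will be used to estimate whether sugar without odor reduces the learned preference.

Feeding location will be added as a second factor. Hungry Canton-S Drosophila show reduced or abolished approach after sucrose in housing-type agar vials, but keep it after sucrose in maze tubes. Whether houseflies share this dependence is an open question, and if they do, an olfactometer-only design could miss a real effect.

Groups will receive five minutes of dried sucrose or plain paper in the olfactometer, a housing cup or an agar vial. No odor will be added, since a novel one prevents the loss in Drosophila.

Each score will be the rewarded-arm count minus the other count, divided by their sum. One replicate will average two groups with reversed odor assignments, with a target of ten per condition. After confirming memory in plain-paper controls, we will estimate the sucrose effect within each location and test the sucrose-by-location interaction.

A reviewer might ask, "Is it understood what the vial actually does?" No, the relevant feature is unidentified, although reduced hunger does not explain the Drosophila effect. We will therefore keep all three locations and report each separately.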